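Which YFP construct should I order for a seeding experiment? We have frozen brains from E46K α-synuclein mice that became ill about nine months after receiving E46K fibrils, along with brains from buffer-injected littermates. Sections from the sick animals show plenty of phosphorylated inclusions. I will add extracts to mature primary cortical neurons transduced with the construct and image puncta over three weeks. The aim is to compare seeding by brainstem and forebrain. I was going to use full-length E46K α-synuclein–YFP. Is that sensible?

Yes, start with the E46K construct.

There is a setting where that choice fails. In dividing cells such as HEK293T, an E46K reporter can stay at background with brains like yours. The suspected reason is that slowly growing aggregates are diluted by daily division, and the remedy there is a reporter carrying both E46K, for compatibility, and A53T, for speed. But you are using mature neurons, which do not divide. Aggregates can build up in the same cell for the whole three weeks, so dilution by division gives you no reason to add a second mutation.

I would run it this way.

1. Transduce all wells at the same dose, and check that YFP remains diffuse without extract. Excessive expression can produce puncta by itself.

2. Prepare brainstem and forebrain extracts identically, including those from the buffer-injected mice, and equalize total protein.

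3. Pilot a dilution series from a region with confirmed inclusions. Choose a dose that leaves neurons healthy and gives a clear signal below saturation. Direct evidence on reporter choice in neurons is thin, so this also serves as your check on the construct.

4. Image at fixed times, divide total aggregate fluorescence by the number of neurons, and compare each region with the same region from control mice. Treat the animal as the replicate.

5. Compare any negative region with its phosphorylated α-synuclein staining and a blot for insoluble total α-synuclein. Abundant aggregates without a signal would be a reason to revisit the assay.

6. Rule out leftover injected fibrils. Multiply the injected mass by the fraction of brain loaded per well, then divide by well volume. This should be well below the detection limit from a fibril titration in your neurons. Allow extra margin for tissue near the injection site.

Once the pilot separates positives from controls, go ahead with your regional comparison.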